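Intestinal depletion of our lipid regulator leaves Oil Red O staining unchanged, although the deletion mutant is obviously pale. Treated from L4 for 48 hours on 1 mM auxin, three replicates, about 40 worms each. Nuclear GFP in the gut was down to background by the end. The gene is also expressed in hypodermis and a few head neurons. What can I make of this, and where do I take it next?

Intestinal depletion from L4 doesn't reproduce the mutant, but that doesn't exclude a gut role. I'd consider three explanations:

1. The gene acts earlier, or existing fat persists. Start auxin at hatching.
2. It acts elsewhere, or in several tissues. Compare hypodermal, neuronal and pan-somatic TIR1.
3. Undetectable residual protein suffices. Try IAA and K-NAA separately at 4 mM, with matched solvent controls, then add RNAi. These auxins can give different developmental phenotypes even when both clear GFP, and the same may hold for fat.

Start with intestinal and pan-somatic TIR1, each treated from hatching and from L4, staining alongside stage-matched deletion and auxin-treated TIR1-only controls. Pallor only after early treatment implicates timing, while pallor only with pan-somatic depletion implicates other tissues. Check that untreated degron worms aren't already pale, since basal degradation could mask a difference. If nothing reproduces the phenotype, try rescuing the deletion to exclude a background mutation.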